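A measurement that sorts by one property will lump together whatever happens to share it.

People studying DNA replication isolate molecules that restarted beyond a lesion by their resistance to cutting enzymes. But copies of the opposite strand can also survive a cut near the lesion, for unknown reasons. Both land in one gel band, and restart is overstated.

People studying mouse brain look for an amyloid cluster of 56 kilodaltons on antibody blots. Yet mice carrying only a human tau transgene can give a band at almost that size, possibly because the antibody binds tau. Counting it would inflate the amyloid.

The chemistry differs, but each band gets the name that its observer had in mind.

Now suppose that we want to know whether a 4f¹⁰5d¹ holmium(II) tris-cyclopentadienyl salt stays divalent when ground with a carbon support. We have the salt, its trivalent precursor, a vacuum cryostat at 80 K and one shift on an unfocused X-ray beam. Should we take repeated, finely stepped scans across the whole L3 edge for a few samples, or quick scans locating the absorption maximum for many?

The quick survey reduces every sample to a single position, and when two forms nearly coincide there, the unwanted one is absorbed into the expected one. Our band is the absorption maximum, or white line, and our intruder is holmium(III). Because the extra electron occupies a diffuse 5d orbital, the two peaks lie only about 0.5 eV apart. We could approve a support that oxidizes a good share of the salt.

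So take the fine scans. Unlike the biologists, we need no further separation, since the spectrum happens to contain a second clue. Its second derivative shows a minimum near 8073 eV for the precursor, 2–3 eV below the white line, and this disappears on reduction. Measure the supported salt, the precursor and a 1:1 mixture of the two oxidation states, with a calibration foil and identical settings and smoothing. The mixture gives a weakened minimum. Call the supported salt predominantly divalent only if it lacks the minimum while both references show it at comparable noise.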